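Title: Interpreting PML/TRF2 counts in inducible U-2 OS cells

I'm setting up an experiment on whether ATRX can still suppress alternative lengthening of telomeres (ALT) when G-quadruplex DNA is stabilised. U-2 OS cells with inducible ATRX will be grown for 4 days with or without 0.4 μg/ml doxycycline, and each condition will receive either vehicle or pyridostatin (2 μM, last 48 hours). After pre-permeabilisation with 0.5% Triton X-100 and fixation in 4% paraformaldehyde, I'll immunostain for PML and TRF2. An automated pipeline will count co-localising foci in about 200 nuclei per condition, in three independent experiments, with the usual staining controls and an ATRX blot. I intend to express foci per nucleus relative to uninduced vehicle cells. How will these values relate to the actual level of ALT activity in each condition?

Your pipeline counts telomeres sitting in PML bodies, which are the sites where much ALT synthesis takes place. The question is whether pyridostatin could fill those sites without ALT being active, making ATRX appear to have lost its effect.

Pyridostatin does cause telomeric replication stress and damage, but damage alone generally produces foci of markers such as 53BP1, and is much less effective at producing abundant PML-associated telomeres. In U-2 OS cells, stalled and broken telomeric forks are the substrate for ALT, so extra bodies after G-quadruplex stabilisation most likely reflect real stimulation of the pathway. To mislead you, inactive bodies would have to be numerous enough to swamp the difference ATRX makes. You also have pyridostatin without doxycycline, so you can see the drug's own effect. If ATRX still works, induction should lower the count within the drug-treated pair, even if both values have risen.

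A second possibility is that pyridostatin holds cells in G2, when these bodies are commonest. That could add somewhat to the counts, but both drug-treated arms are exposed to it, and ALT synthesis is itself concentrated in G2. Integrated DNA-stain intensity, if you counterstain, will show any large imbalance. Chance overlap should be a modest background for discrete foci, although it will keep suppressed values above zero.

I would expect your values to follow ALT activity in direction and approximate size, without being an exact fold measure of synthesis. Uninduced vehicle cells will be 1, ATRX induction should fall clearly below that, and pyridostatin alone should be at or above 1. Compare the induced-to-uninduced ratio under pyridostatin with that under vehicle. A similar ratio means suppression persists, while a ratio moving towards 1 means stabilising G-quadruplexes weakens it. C-circles would be useful corroboration, but the design is reasonable as it stands.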